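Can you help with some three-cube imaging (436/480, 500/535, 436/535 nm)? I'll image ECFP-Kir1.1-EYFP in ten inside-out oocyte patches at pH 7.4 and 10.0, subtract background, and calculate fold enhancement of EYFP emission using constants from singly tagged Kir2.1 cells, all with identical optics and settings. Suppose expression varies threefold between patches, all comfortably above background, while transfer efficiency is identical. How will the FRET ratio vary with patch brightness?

Let's follow one channel from excision onwards. Its two fluorophores face the bath, so they feel each pH change quickly, and they bleach a little with each exposure. EYFP is partly protonated at pH 7.4 and brightens at 10.0, while the channel may change conformation or run down as it waits. Those effects could matter when we compare pH values, but none depends on how many other channels share the patch, and we have stipulated equal transfer efficiency.

Could leaked ECFP emission or directly excited EYFP make bright patches look like better FRET? We take the 436/535 signal, subtract the ECFP contribution predicted from 436/480, and divide by the direct EYFP excitation predicted from 500/535. The Kir2.1 constants should carry over because they describe the fluorophores and optics. Even if one is slightly wrong, every channel carries one donor and one acceptor per subunit, so the error scales with expression just as the signal does. Tripling expression triples both numerator and denominator, leaving an offset in the ratio but no slope.

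To get a slope, we need something that doesn't scale, such as residual background. That would have to be an appreciable fraction of the dimmest patch's signal, which is unlikely with all ten comfortably above background.

So we expect the FRET ratio to be independent of brightness. At each pH, the ten patches should scatter around a horizontal line, above 1 if transfer occurs, with somewhat more noise at the dim end.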